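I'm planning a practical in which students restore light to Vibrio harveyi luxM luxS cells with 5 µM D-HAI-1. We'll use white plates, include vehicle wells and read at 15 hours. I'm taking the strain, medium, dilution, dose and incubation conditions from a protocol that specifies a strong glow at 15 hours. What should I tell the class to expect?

Borrowing a prediction for cells left in one batch of medium can be risky, since their secretions alter it as they grow. Breast cancer cells, for instance, can lose their response to estradiol in old medium, probably through factors they release.

For that to spoil a prediction, though, the buildup has to differ between the source experiment and yours. With this mutant, that can happen if you read early. In mid-exponential phase HAI-1 may give about 0.1% of AI-2's light, while still doubling a low-dose AI-2 response, probably because the cells' own CAI-1 is still scarce.

You are reading at the same hour under the same conditions, so your blend of signals should match. Tell them to expect a strong glow, and run it as written. Results do vary among labs, and your planned comparison with vehicle will check the size of yours.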